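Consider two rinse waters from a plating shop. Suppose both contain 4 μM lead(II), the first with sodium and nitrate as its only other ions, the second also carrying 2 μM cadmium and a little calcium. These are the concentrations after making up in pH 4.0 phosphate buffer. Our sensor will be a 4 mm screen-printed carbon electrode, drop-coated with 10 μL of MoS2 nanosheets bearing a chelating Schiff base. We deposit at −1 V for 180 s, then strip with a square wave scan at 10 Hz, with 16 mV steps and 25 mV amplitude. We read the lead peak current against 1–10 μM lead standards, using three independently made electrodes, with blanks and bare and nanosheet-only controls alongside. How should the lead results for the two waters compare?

The main difference between the waters is cadmium, which could deposit alongside lead and contribute to its peak. On carbon, however, cadmium strips at roughly −0.8 V and lead at roughly −0.5 V against silver/silver chloride. Overlap would require peaks much broader than the usual 100 mV or so, and 16 mV steps sample that gap adequately. Deposition at −1 V also favours lead, which is twice as concentrated.

Cadmium could instead compete for chelating sites or alter the deposit. A large effect would require a nearly saturated surface or a strong preference for cadmium. Neither is likely at 6 μM combined metal if the calibration remains linear to 10 μM. Calcium binds imine donors weakly and cannot deposit at this potential.

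Phosphate can lower dissolved lead, even at pH 4, but both waters and the standards share that buffer. With similar, short standing times, it should not create a difference between them.

The two waters should therefore give essentially the same lead result, about 4 μM each, within the scatter between electrodes. The second may show a small, separate cadmium peak at more negative potential, which should be excluded when drawing the lead baseline.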